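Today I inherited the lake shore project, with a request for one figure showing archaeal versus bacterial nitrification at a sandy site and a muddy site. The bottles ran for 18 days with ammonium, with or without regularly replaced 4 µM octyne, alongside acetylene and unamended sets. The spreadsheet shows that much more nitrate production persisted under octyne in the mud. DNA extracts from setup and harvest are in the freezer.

Before plotting, I need to know whether the mud simply has more bacteria escaping inhibition, since replacing octyne does not ensure that they stop. I will measure amoA in those extracts. If bacterial copies rose under octyne as nitrate built up, subtraction would exaggerate the archaea. I would then fit nitrate and both groups' growth across all treatments, estimating residual bacterial activity separately for sand and mud, and take shares from the modeled uninhibited rates. Until then, my axis reads "octyne-resistant nitrification," with a caption saying bacteria may be included.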